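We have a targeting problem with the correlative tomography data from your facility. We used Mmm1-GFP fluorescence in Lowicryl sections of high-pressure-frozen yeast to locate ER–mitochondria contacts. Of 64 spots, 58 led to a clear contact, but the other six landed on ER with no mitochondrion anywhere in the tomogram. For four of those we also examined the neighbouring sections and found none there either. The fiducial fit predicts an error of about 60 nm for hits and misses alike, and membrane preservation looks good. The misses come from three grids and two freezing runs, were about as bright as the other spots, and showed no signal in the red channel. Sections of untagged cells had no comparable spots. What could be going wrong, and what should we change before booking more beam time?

Probably nothing is wrong with your targeting. C-terminally tagged Mmm1 forms occasional foci away from mitochondria that lack the other ERMES subunits, and your six very likely belong to this class. Mmm1 is anchored in the ER, so it can remain there without a complete complex, and brightness is no reliable guide to which spots are contacts. A 60 nm error cannot lose a mitochondrion from a tomogram, and your controls argue strongly against autofluorescence, a bad preparation and, for four spots, a partner in the next section. The other two remain unresolved.

Why these foci form is unknown. There are three possibilities:

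1. The tag or expression level may promote aggregation. A monomeric tag, such as mNeonGreen, at the native locus is sensible but may not help, since strays occur with different tags.

2. They may reflect a stress response.

3. Mmm1 may have a role outside ERMES. Recheck the six tomograms for peroxisomes, lipid droplets or vacuoles within about 100 nm, comparing with your successful targets. Confirm any recurring neighbour with a fluorescent marker.

The quickest test is live imaging of Mmm1-GFP with red-tagged Mdm34 and a blue matrix marker, grown as for freezing. Take full stacks at 0.2 to 0.3 µm spacing, acquiring all channels at each plane, and score a few hundred spots. Finding roughly 5 to 15% away from mitochondria and lacking Mdm34 would agree with your tomography. If they are absent, image the concentrated yeast paste after your usual loading delay, and shorten that step if they appear.

For new samples, I would use Mdm34-GFP or Mdm12-GFP at the native locus with a mitochondrial marker, or select spots positive for both Mmm1 and Mdm34, after checking that the red tag survives embedding. If you simply need more contacts from your existing blocks, book the beam time, pick 10 to 15% extra targets and confirm the mitochondrion in each tomogram. Keep the six in your dataset and report them as a separate class.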